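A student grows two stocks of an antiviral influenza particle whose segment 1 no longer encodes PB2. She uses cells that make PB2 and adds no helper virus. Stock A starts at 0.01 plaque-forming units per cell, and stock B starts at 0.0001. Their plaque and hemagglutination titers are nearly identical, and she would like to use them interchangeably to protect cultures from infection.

**Do matching titers imply matching protection?**
No. The cells provide PB2, so neither titer requires the interfering segment.

**Which stock is doubtful, and why?**
B could be over tenfold weaker. Particles lacking the segment probably spread when cells are infected singly, although this explanation is inferred.

**How should she compare them?**
She should challenge treated, non-complementing cells at multiplicity 0.01 and count progeny plaques on non-complementing cells. In support, she should divide deletion-junction RNA copies by the mean for segments 5 and 8, using replicates. A lower ratio with agreeing references suggests loss.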